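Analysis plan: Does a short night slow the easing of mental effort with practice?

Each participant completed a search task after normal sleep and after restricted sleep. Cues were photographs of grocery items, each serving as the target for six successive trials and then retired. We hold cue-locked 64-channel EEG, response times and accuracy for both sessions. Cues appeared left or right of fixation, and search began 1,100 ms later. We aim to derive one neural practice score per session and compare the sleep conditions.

The meaning of the score's sign depends on the component, so identification comes first. Photographs can elicit a negative slow wave whose decline raises voltage. Scored as a late positive component, the session with the greatest decline would appear to show the greatest growth in effort, inverting our conclusion about sleep.

We will apply an averaged-mastoid reference and a 200 ms pre-cue baseline, then collapse over sides, repetitions and sessions. Traces at Fz, Cz and Pz and a 475–700 ms map will distinguish a centroparietal positivity from a sustained frontocentral negativity.

Given the latter, the practice score will be signed mean Cz voltage in that window for presentations 2–6 minus presentation 1. Positive scores will denote a shrinking negativity. A paired t-test will compare sessions.

The N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from the collapsed map) will be scored separately. If the late effect shares the N400's repetition pattern and distribution, we will consider lingering familiarity.

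Because the slow-wave account has little evidence behind it, any claim about memory demand will also require support from behaviour and contralateral delay activity.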